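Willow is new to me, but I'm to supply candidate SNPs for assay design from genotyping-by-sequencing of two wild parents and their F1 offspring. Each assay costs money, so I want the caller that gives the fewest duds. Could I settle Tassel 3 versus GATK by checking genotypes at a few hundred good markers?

Good markers would hide the duds. In cassava, strictly filtered Tassel 3 can call roughly 30 times GATK's spurious SNPs, at sites that look monomorphic. For willow, I need to find out.

After dropping fixed non-reference sites, I'll infer each site's cross type from heterozygosity and allele frequency, then total the Mendelian violations per type, matching the callers on segregating calls. It's a proxy, so far uncompared with outside genotypes. Sites under 0.2 heterozygosity matter most, and if either caller produces them in bulk, they stay off my order.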